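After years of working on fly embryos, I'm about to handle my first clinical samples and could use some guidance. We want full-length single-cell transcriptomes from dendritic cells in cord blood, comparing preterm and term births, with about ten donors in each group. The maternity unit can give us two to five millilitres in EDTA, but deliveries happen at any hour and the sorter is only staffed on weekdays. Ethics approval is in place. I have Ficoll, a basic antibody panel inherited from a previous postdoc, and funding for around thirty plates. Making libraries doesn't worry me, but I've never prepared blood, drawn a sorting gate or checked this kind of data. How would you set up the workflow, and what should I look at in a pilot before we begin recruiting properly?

I would freeze mononuclear cells as samples arrive, then thaw and sort preterm and term donors together on weekdays. This solves the scheduling problem and keeps batch separate from biology.

1. Hold blood at room temperature and process it ideally within 12 hours, with a 24-hour limit for both groups. Record the delay, gestation, sex, delivery mode, antenatal steroids and infection.
2. Dilute 1:2 in PBS with 2 mM EDTA, layer over Ficoll and spin at 400 g for 30 minutes at room temperature, brake off. Collect the cloudy interface and wash twice. Expect a few million cells per millilitre of blood.
3. Freeze in 90% serum with 10% DMSO in a controlled cooling container at minus 80°C, then transfer to liquid nitrogen.
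4. Thaw into warm medium with DNase, block Fc receptors and stain for 30 minutes on ice with titrated antibodies.
5. Gate live, CD45-positive singlets, excluding CD3, CD14, CD16, CD19, CD56 and CD235a. The last matters because cord blood's nucleated red cells carry through Ficoll. Among HLA-DR-positive cells, identify pDCs by CD123 and CD303, cDC2s by CD11c and CD1c, and rare cDC1s by CD141 and CLEC9A. Ask the operator to review your inherited panel and help with single-stain and fluorescence-minus-one controls.
6. Index sort in single-cell mode with a 100 micron nozzle, putting both groups and two blanks on every plate. Use 384-well plates if affordable. With 96 wells, you get roughly 120 cells per donor, so concentrate on pDCs and cDC2s.

Spend three plates on a pilot comparing fresh and frozen halves of two or three term samples, using realistic volumes. Look for viability above 80%, preserved subset proportions, good cDNA in 80% of wells, a few thousand genes per cell, little haemoglobin RNA and clusters matching the index staining.

If freezing loses too many dendritic cells, sort fresh and recruit only deliveries that can reach the sorter within 24 hours.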